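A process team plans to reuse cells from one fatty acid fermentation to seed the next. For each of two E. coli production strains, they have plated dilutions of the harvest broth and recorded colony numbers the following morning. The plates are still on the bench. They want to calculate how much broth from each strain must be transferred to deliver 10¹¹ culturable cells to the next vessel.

The required volume is V = 10¹¹ / C, where C is culturable cells per milliliter. Spreading v mL at fractional dilution d deposits Cvd such cells. If a share F(t) has formed visible colonies by time t, the count is N(t) = CvdF(t).

Using that count gives a calculated volume of V / F(t). If only half the colonies have appeared, the team will transfer twice the intended dose. No common correction works, because product-stressed cells can keep emerging for roughly five days on schedules that differ by strain. The slower strain might actually need much less broth.

F must therefore approach one for both strains. Keep the plates at room temperature, protected from drying, and mark new colonies daily for at least five days, continuing until both strains show no additions for two consecutive days. Evidence for the five-day guide is limited, so rely on the observed plateau.

Using plates with 30–300 final colonies, calculate V = 10¹¹ × vd / N(final). Record recovery time separately, and establish the endpoint afresh if harvest age changes.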